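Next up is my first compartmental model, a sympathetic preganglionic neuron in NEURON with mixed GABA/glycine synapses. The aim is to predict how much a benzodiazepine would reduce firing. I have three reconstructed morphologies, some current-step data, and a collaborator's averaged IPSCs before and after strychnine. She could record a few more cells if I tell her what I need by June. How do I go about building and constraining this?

Build the simplest model that reproduces your current steps, add separate GABA and glycine conductances, and treat the benzodiazepine as a change to the GABA component. Get a rough version running now, so its sensitivities guide your June request.

- Check the morphologies for diameter errors and shrinkage, load them with Import3D, and set segments with the d_lambda rule at 0.1. Add an initial segment if missing, remembering that these axons often leave a dendrite.

- Fit passive properties to small hyperpolarising steps, starting near 1 µF/cm², 150 Ω·cm and 20–40 kΩ·cm².

- Borrow sodium, delayed rectifier, A-type, calcium and calcium-activated potassium channels from ModelDB, and set celsius explicitly. Fit rheobase, firing rates and afterhyperpolarisation, by hand and then with BluePyOpt, reserving some steps for validation.

- Give each synapse two Exp2Syn mechanisms sharing one spike train. Fit GABA to the trace in strychnine and glycine to the difference, using SEClamp with her series resistance and, provisionally, her calculated chloride reversal. The two currents may reverse 10–15 mV apart and negative to that value, which would distort the fitted GABA conductance and hence the drug effect, so refit with each reversal varied.

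- Restore physiological chloride and add excitation to give about 1–5 Hz firing. Provisionally model the drug by slowing GABA decay 1.3–2 times, with 0–30% more amplitude. Compare conditions using identical random seeds.

I'd ask your collaborator for these, in priority order, with five to eight cells each near body temperature:

- GABAergic IPSCs before and after your chosen benzodiazepine concentration, ending with gabazine. Otherwise the drug effect is an assumption. Holding current shifts will also reveal tonic inhibition.

- Gramicidin measurements of chloride reversal, since a few millivolts can substantially change inhibition.

- IPSC current-voltage relations before and after strychnine in each cell, using her original internal and correcting for junction potential and series resistance. The reversals don't differ in every preparation, so check whether hers do. If so, fit the weights to each component's slope conductance.

- Individual spontaneous and miniature IPSCs, because averages hide event rates and variability.

- Firing before and after the drug during inhibitory stimulation, kept aside to test the prediction.

Report a range across all three morphologies, several acceptable fits and plausible input rates. If the dendritic parameters prove unconstrained, a soma with one equivalent dendrite is easier to defend and may answer the question equally well.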